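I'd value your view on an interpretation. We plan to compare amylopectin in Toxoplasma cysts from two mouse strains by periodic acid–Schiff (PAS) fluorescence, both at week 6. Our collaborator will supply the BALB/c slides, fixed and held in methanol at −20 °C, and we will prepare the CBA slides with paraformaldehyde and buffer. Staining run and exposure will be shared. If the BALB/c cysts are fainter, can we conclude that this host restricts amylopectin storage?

The obvious objection is that amylopectin changes as infection ages, but both your groups come from the same week.

What remains is that each group takes its own route to the staining jar. Brightness reflects a specimen's preparation as well as its contents, so when preparation follows the biological grouping exactly, either could explain a difference.

Here host strain is tied to fixation and storage, and the bias runs toward your hypothesis. Although alcohol sounds protective for a glucan, methanol-fixed, methanol-stored cysts give less PAS fluorescence than cysts prepared your way. The BALB/c samples could thus look depleted with identical stores. The dimming is unexplained and has no established size, so you can't subtract it. Trends do survive within a methanol series, but that doesn't rescue a comparison across methods.

You could therefore draw no conclusion about the host. Ask your collaborator to fix the deposited cysts in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, and to store and ship them in PBS at 4 °C, which gives the stronger signal. Do exactly the same yourselves, and coordinate harvests so that both sets wait about equally long. If any slides still arrive in methanol, leave their intensities out of the strain comparison.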